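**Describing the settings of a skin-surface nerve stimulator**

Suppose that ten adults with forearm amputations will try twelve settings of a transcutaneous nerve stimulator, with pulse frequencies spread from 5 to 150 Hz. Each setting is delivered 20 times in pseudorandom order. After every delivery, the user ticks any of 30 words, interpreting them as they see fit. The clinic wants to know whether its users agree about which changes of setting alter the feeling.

Compare how far apart the settings lie in each user's descriptions. People tick different words for the same electrical stimulus, so correlating their words can badly understate agreement on where the feeling changes. A move from "knocking" to "humming" and a move from "throbbing" to "prickling" occupy different columns, and still do after each word's baseline is subtracted. With settings this widely spaced, expect word proportions to share less than a fifth of their variance between users, and distances to share most of theirs.

For each user, tabulate x(a,k), the proportion of felt deliveries of setting a that drew word k. Exclude settings unfelt more than a quarter of the time. For every two settings, calculate

d(a,b) = √Σₖ(x(a,k) − x(b,k))².

Twelve settings give 66 unique distances, leaving out the diagonal zeros. Calculate Pearson's r between corresponding distances for every pair of users.

One sharp split may supply much of the agreement, so compare word and distance correlations against shuffled setting labels, overall and within clusters. Report a shared split if distances beat words and chance only overall, and shared fine structure if they also do so within clusters.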